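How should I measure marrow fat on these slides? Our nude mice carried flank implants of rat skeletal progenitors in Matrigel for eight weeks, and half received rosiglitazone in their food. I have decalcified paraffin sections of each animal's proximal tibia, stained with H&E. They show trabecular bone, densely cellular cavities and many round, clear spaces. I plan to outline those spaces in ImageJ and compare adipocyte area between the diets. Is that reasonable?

Yes, go ahead. Round spaces need extra identification when the section passes through a Matrigel graft, because lingering gel can look like fat cells and inflammatory infiltrate can look like marrow. There you would want perilipin, a lipid stain on frozen tissue and a close examination of the cells. Your sections come from the tibia, and the gel went into the flank. You are looking at native marrow, where measuring the outlines left by adipocytes on H&E is standard practice.

1. Code the slides so that you cannot tell which diet each mouse received.
2. Define a region of fixed size at a fixed distance below the growth plate. Fat content varies greatly along the tibia, so consistent placement matters most.
3. Choose several sections at comparable depths in each bone, spaced widely enough to avoid measuring the same cells twice. Photograph them with the same settings and calibrate the scale.
4. Outline the marrow within your region, leaving out cortical and trabecular bone, and record its area.
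5. Select the smooth, round or oval empty profiles with thin borders. Exclude ragged tears, shrinkage gaps beside bone, and vessels, which have an endothelial lining and often contain red cells. If you use a threshold, inspect the overlay and separate touching cells.
6. Divide the summed adipocyte area by the marrow area and multiply by 100 to obtain percent adiposity. Also record adipocytes per square millimeter and mean profile area, which help to distinguish more cells from larger ones.
7. Average the sections to give one value per mouse, and compare the diets using the mouse as the unit, allowing for shared cages where needed.

The spaces are empty because paraffin processing dissolved their lipid. You can report them as marrow adipocytes from the slides you already have.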